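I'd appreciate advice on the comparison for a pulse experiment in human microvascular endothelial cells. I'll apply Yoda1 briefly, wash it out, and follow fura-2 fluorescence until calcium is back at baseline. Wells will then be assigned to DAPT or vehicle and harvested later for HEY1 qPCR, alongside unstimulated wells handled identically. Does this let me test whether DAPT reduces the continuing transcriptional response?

Yes, the ordinary vehicle comparison answers that. When DAPT accompanies Yoda1, it can weaken the calcium response in these cells, making a modest downstream loss ambiguous. Your DAPT arrives after washout and recovery, so it cannot shrink a calcium response that has already finished.

You need no extra control for unequal stimulation. Normalise HEY1 to your reference genes, express all groups relative to unstimulated vehicle wells, and compare induction between DAPT and vehicle across independent cultures. Go ahead as designed.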